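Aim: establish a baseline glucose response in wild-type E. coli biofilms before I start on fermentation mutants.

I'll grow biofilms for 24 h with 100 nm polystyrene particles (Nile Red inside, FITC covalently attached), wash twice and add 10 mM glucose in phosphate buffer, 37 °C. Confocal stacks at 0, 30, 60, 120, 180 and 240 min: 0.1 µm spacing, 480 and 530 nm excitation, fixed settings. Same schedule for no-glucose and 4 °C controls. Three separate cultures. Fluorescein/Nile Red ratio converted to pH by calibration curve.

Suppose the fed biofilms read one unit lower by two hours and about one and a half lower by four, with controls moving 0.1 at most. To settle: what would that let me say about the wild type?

Starting with the glucose, some becomes biomass and carbon dioxide, and some leaves the cells as acetic, formic and other acids. Their protons can bind phosphate, diffuse into the overlying liquid or remain around the particles, which lie outside the cells. You therefore measure the acidity left after buffering and escape. Strong phosphate buffering could shrink the response, but could not create the drop you describe.

The washes remove loose particles, leaving those held in the matrix to report. Losing more during imaging removes both dyes together and largely preserves the ratio, while covalent attachment keeps fluorescein on the particle. Nile Red should mostly stay in the polystyrene, and its loss would raise the ratio, making the biofilm seem more alkaline.

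At the microscope, your finely spaced stacks could bleach fluorescein preferentially, which would mimic acidification. However, an apparent fall from around pH 7 to 5.5 would require losing well over half its signal. The controls receive the same illumination and move by 0.1 at most, so bleaching is much too small an effect. At the final conversion, fluorescein is still responsive near 5.5, although the calibration curve is flattening and the last reading will be less precise.

You could say that wild-type biofilms acidify their extracellular matrix through glucose metabolism, by about one pH unit at two hours and one and a half at four under these conditions. The unfed control establishes the dependence on glucose, and the cold control supports a requirement for active metabolism. This fits mixed-acid fermentation, possibly with aerobic acetate overflow, though pH alone does not identify the acids. It is a sound baseline for your mutants, provided you keep the buffer concentration, volume and starting pH the same.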